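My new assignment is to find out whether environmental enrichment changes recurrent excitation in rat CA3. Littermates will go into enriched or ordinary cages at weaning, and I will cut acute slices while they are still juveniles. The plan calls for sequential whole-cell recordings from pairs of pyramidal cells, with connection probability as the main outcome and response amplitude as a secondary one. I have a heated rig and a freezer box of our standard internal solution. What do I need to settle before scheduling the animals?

The housing comparison depends on my being able to see the connections, and the solution in that freezer box would hide most of them. With the usual ATP and GTP in the pipette, fewer than 1% of pyramidal pairs in rat CA3 slices appear connected. Without them, I can expect about 4%. Using the same standard solution in both groups would leave me comparing two counts close to zero, and a real effect of enrichment could easily pass unnoticed.

First, I will make fresh internal solution, omitting both the 2 mM Mg-ATP and the 0.4 mM Na2-GTP. Nothing has to be added in their place. This is the step that matters most, and it applies to both pipettes in both housing groups.

Second, I will record the sequential pairs at 33–35°C, the conditions in which the omission is known to work in mostly juvenile tissue.

Third, I will budget for hundreds of tested pairs per group. Even at 4%, a hundred pairs yield only about four connections. I will have the housing coded so that I score the traces blind.

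Fourth, I will follow response size through each recording. Nucleotide-free solution can cause rundown, and I must not mistake that gradual decline for an effect of housing on amplitude.

Fifth, I will not take quiet baselines or healthy inhibition as proof that I am catching the excitatory connections. A connection can be silent throughout an excellent recording, and inhibition relayed through an interneuron is about equally common with either solution.

Finally, I will report connected pairs over tested pairs for each group, with the solution stated. Omitting the nucleotides appears to recover only some of the hidden connections, so each rate is a lower bound, and any difference is a difference in detected connectivity.

I will mix the new solution this week and book the animals around those larger pair counts.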